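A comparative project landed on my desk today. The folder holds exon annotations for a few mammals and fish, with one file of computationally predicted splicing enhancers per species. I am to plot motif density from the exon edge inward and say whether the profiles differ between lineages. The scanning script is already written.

First I must find out whether each motif file agrees with its own species' exon edges. Otherwise I could report a difference between predictions as evolution. Zebrafish is my warning: its edges look mammalian, yet its largely C-rich RESCUE-ESE list favours amino acids depleted there. Dividing by core density cannot rescue motifs that track the wrong gradient.

I will separate shared motifs from those unique to a species and tabulate their bases beside coding sequence and verified enhancers. Many real enhancers have plenty of A and little C, so the opposite would worry me.

For a yardstick that uses no motifs, I will trim internal exons to whole codons and cut them in half, so nothing counts twice. At each end I will fit amino acid frequency against distance over codons 2 to 34. Dividing leucine, arginine and serine into twofold and fourfold blocks makes 23 groups. A negative slope means a group prefers the edge.

Next I will count each group's codons in every frame of the hexamers and compute (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies. The rank correlation of these scores with the slopes should be negative, roughly −0.5 for a good mammalian list.

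Then I will correlate slopes between species. If they match, an oddly composed list with a positive sign is suspect. I will report its unusual motifs apart and scan everything with both the shared motifs, which may be few, and the human list, after checking their signs too. Where trends differ or barely exist, I cannot borrow mammalian motifs.

Finally I will divide matches by hexamer windows and compare each flank with the core. Synonymous shuffling stays secondary because it discards signal carried by amino acid choice. The bias is inferred and the substitutes are unproven in fish, so I will check whether my conclusion survives switching lists.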